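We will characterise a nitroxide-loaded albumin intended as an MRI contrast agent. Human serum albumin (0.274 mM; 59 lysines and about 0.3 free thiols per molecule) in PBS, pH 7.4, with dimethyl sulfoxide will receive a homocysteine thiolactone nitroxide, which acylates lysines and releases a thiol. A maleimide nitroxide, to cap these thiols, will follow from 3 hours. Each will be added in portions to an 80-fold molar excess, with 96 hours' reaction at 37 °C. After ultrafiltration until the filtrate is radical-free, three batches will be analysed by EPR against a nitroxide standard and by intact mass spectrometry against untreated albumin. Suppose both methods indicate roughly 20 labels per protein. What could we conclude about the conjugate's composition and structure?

My first thought is that each acylation creates one thiol, so 20 labels could mean ten lysines carrying two radicals each. That requires the maleimide to react only with thiols, apart from a negligible 0.3 labels on native cysteine.

But I calculate about 22 mM total maleimide against 16 mM lysine, for days at 37 °C. Its roughly thousandfold preference for thiols helps only while thiols are available, and here they appear slowly, leaving excess maleimide beside lysines and histidines. Hydrolysis removes some, but fresh portions replenish it. Reaction at just a tenth of the lysines would add six labels, which is quite plausible under these conditions.

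Would the two methods reveal this? EPR counts radicals wherever they sit, and a broad intact-mass envelope gives mainly total added mass. Their agreement suggests that most labels are covalently attached and still paramagnetic, but it cannot establish pairing.

I'd conclude that the albumin carries about 20 nitroxides on average, probably as a heterogeneous mixture of paired labels and direct maleimide adducts. I would not claim ten doubly labelled lysines or a preserved fold. I'd run a maleimide-only reaction under identical conditions, map sites by peptide MS/MS, and check folding and oligomers by circular dichroism and size exclusion.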